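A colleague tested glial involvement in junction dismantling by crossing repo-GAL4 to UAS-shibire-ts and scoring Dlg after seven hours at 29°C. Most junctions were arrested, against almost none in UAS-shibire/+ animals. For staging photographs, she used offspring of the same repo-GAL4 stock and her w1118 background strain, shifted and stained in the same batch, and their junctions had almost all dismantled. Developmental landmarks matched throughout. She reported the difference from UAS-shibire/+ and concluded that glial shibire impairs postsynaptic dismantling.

The animals in her staging photographs carry the driver without shibire, and they dismantled their junctions normally. They share the experimental animals' driver stock, temperature shift and staining batch, so they show that her driver's baseline is close to zero.

A comparison with UAS-only animals misleads when the driver stock causes arrest in its own right. With some repo-GAL4 stocks this affects half or more of junctions, and the whole amount is then wrongly attributed to shibire. Her stock does not behave that way under these conditions. Subtracting either group's arrest frequency gives essentially the same answer, so there is no need to backcross or repeat the experiment.

Her analysis should go forward as written, with a confidence interval that reflects the grouping of junctions within pupae. The matching landmarks argue against a general delay, and the genotype of the staging animals belongs in the figure legend. Her conclusion is also suitably limited, since it claims neither that glia engulf the junction nor that they perform a particular share of its removal.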